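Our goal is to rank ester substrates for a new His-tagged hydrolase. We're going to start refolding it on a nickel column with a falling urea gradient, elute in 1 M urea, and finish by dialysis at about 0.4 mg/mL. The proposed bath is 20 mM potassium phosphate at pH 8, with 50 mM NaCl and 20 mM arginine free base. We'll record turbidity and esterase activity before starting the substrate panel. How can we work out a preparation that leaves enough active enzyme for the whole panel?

The activity available for the panel depends on how much protein folds and how much aggregates as the last urea leaves. That happens at the bath's actual pH, so derive this first.

Phosphate has an effective pKa near 6.9 in this solution. At pH 8, the fraction still able to donate a proton is

1 / (1 + 10^(8 − 6.9)) ≈ 0.07.

A 20 mM buffer therefore has only about 1.5 mM of acid in reserve. Adding 20 mM arginine free base consumes nearly all of it, protonating about 1.5 mM of arginine's amino groups and leaving 18.5 mM unprotonated. With an amino pKa near 9.1,

pH ≈ 9.1 + log10(18.5 / 1.5) ≈ 10.2.

One ingredient list thus describes two baths. Setting the phosphate first gives about pH 10–10.5, while adjusting last gives pH 8. The customary final adjustment can be costly, since the alkalinity it removes can be part of the protection against aggregation. That observation comes from dialysing a different enzyme, so the choice for this hydrolase has to be measured.

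1. Adjust the phosphate and salt to pH 8.0, then add 3.48 g/L arginine free base, recording the pH before and after.

2. Keep half untitrated and bring half back to pH 8.

3. Dialyse equal portions of one eluate against the two baths, cold and for equal times.

4. Read turbidity, remove aggregate, and assay both with the same substrate at the same pH.

5. For each, calculate total activity as A = activity per mL × mL recovered.

If both values are negligible, lower the protein concentration or screen other additives. Otherwise, choose the untitrated bath when its A is greater, and pH 8 when it is not. Prepare the full batch that way, exchange it into the assay buffer, and run every substrate with that one preparation.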